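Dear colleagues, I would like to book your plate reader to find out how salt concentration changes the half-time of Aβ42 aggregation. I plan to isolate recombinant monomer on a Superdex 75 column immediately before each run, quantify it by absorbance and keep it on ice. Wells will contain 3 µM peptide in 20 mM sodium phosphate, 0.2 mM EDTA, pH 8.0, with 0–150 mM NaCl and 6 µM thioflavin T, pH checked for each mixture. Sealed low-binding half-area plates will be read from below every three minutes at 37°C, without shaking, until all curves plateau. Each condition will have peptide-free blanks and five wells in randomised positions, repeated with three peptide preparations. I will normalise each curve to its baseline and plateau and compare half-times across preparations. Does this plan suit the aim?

Salt should speed Aβ42 aggregation by screening the peptide's negative charge, so the question is whether it could also move your half-times by some other route. Thioflavin T is positively charged, and salt can change its binding and therefore the plateau brightness. However, each well has a constant salt concentration and is normalised to its own baseline and plateau, which removes a difference in scale. At 6 µM, the dye should report fibril mass reasonably well without greatly disturbing assembly.

The buffer does more than hold pH. At pH 8.0, 20 mM phosphate contributes roughly 55 to 60 mM ionic strength, so your zero-NaCl wells are already partly screened. That defines the range you are studying without invalidating it. Added salt can shift phosphate pH, but you check every mixture. Trace metals introduced with NaCl could promote aggregation, but EDTA is in large excess over plausible contamination.

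Surfaces can remove peptide or nucleate fibrils, and salt could alter either process. Low-binding plates limit this, and avoiding shaking reduces fragmentation and renewal of the air–water interface. Plate movement during reading provides slight agitation, but it is the same across conditions on a fixed schedule. Sealing limits evaporation, reading from below avoids condensation on the seal, and randomised positions spread temperature differences across the series.

Pre-existing seeds would be especially damaging, since secondary nucleation amplifies them. Fresh size-exclusion isolation and storage on ice address that directly, while three preparations will reveal variation in concentration or quality. The fastest wells could begin aggregating during warming, but at 3 µM I would roughly expect half-times of tens of minutes or longer, which three-minute readings should resolve.

The plan suits your aim, and I would go ahead as written. I am confident that the remaining risks are small for a comparison of half-times. The result will describe how added NaCl changes overall aggregation speed in this buffer, although half-times alone will not identify which microscopic step is responsible.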